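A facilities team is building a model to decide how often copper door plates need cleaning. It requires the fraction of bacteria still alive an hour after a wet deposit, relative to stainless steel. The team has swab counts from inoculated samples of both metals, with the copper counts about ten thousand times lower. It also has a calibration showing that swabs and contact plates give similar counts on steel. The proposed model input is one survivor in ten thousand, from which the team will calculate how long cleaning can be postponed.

Begin with how a colony arises. Suppose a sampled area holds H healthy cells and I injured but recoverable cells. Contact plating collects a fraction c and places them directly on gel. Swabbing collects a fraction w, but only a fraction s of the injured cells survives rubbing and elution. With all the liquid plated,

Contact count = c(H + I)

Swab count = w(H + sI).

Their logarithmic gap is therefore

G = log10(c/w) + log10[(H + I)/(H + sI)].

On steel, I is small and the second term vanishes. A steel calibration thus measures only c/w and says nothing about s. On copper, injured cells may dominate while s is tiny, and contact counts can exceed swab counts 100–1,000 times. If c/w is similar on both metals, D = G(copper) − G(steel) isolates the second term.

Now define efficacy as E = mean log10(steel count) − mean log10(copper count). Substitution gives

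E(contact) = E(swab) − D.

If D is 2–3, the team's one survivor in ten thousand becomes one in a hundred to one in ten, which could change the schedule entirely.

To obtain the inputs, proceed as follows.

1. Sample separate, equal areas of the actual copper product and steel by both methods, matching elapsed time, medium and incubation.
2. Plate the complete swab eluate. Where copper swabs are blank, use the detection limit and treat D as a lower bound.
3. Estimate each G as mean log10(contact count) − mean log10(swab count), then calculate D and both efficacies.
4. Run the cleaning model separately with each surviving fraction, 10^(−E), without pooling them.

The injury explanation is inferred, and nobody knows which count better predicts transfer to hands, so the contact result is the cautious input. Real doors carrying spores or fresh deposits may show smaller gaps, which sampling on site can check.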